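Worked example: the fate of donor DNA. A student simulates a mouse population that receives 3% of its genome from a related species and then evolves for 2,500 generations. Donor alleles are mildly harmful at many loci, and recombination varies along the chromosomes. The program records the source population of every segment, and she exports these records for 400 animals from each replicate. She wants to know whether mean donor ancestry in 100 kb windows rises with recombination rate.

An ordinary windowed correlation answers her question. For each window, add up the donor base pairs across all sampled chromosome copies, then divide by the window length times the number of copies. Correlate these fractions with the windows' mean recombination rates. Calculate one coefficient per replicate and report the mean, with a standard error equal to the standard deviation divided by the square root of the number of replicates. Adjacent windows are linked, so they should not be counted as independent observations. Finally, repeat the runs without selection, where the correlation should average about zero.

Ancestry this old and scarce would need more care if it had been inferred from sequences. Inference programs overlook short tracts and more readily find the long ones in regions of low recombination. Their maps can disagree below several megabases and even yield spurious negative correlations.

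Here, however, ancestry comes straight from the simulator's records. A short segment is counted as faithfully as a long one, and there is no detection threshold to vary. She can read a positive correlation exceeding the neutral results as the effect of selection against donor alleles.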